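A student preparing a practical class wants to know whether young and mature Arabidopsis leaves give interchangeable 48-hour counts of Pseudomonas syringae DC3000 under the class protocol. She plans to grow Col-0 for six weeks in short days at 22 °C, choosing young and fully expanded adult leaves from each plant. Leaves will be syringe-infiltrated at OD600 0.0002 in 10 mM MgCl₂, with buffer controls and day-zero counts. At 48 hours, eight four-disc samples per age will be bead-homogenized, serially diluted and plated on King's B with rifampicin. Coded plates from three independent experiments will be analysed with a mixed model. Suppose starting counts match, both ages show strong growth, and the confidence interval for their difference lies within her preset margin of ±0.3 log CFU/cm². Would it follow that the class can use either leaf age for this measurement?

The claim at stake is a narrow one, namely that two kinds of leaf give practically the same count under one protocol. The useful test is whether anything could produce agreement in the trial that would then disappear in the classroom.

Young and mature leaves differ in thickness and air space, so infiltration could deliver different numbers of bacteria per unit area. The day-zero counts address this directly, and they match. Young leaves may also expand over two days, spreading the bacteria across more area, and a disc from each age may contain a different mass of tissue. These differences would matter for a claim about growth per gram or intrinsic susceptibility. Here, however, the class will also measure colonies per square centimetre, so any such effects are properly part of the result.

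A ceiling could make unequal leaves look alike if both populations had reached their maximum. The inoculum is low, roughly 100,000 cells per millilitre, which makes complete saturation by 48 hours less likely. Even if the counts had converged on a plateau, they would still be interchangeable at the time the class samples them. Agreement through failed infection is excluded by the strong growth. Age-dependent resistance is biologically plausible, but any effect on this endpoint is exactly what the comparison measures.

Taking both ages from each plant balances growing conditions, although systemic signals between infected leaves might narrow a difference. With a low dose given to both at about the same time, a substantial effect within two days seems unlikely. Finally, an interval wholly inside the preset margin is positive evidence of equivalence to within about twofold, which is stronger than merely failing to find a difference.

It would follow, with good confidence, that the class can use either leaf age for this measurement under these growth and inoculation conditions. The remaining risk is small, and she should go ahead as planned.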